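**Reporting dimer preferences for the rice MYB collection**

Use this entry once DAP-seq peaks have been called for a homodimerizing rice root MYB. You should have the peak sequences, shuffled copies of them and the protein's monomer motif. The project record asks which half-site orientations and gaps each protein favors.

1. Mark tight arrangements lacking consensus pairs as unresolved. At 0–1 bp gaps, one half can become unrecognizable, hiding even the commonest dimer.
2. Learn whole-site matrices de novo from long-insert, high-throughput SELEX with full-length protein, because this lets either half differ from the monomer.
3. Scan real and shuffled peaks at p = 0.00001, because their hit ratio measures enrichment.
4. Change the altered half's informative bases in the matrix and rescan. Require a sharp drop, since the normal half alone can produce enrichment.
5. Repeat for every protein, because paralogs can differ.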